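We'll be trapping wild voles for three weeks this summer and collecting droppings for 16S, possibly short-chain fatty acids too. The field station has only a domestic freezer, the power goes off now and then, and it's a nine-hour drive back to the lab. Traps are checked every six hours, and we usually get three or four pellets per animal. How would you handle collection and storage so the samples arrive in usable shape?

I'd put the 16S samples straight into 95% ethanol, which tolerates weeks without reliable freezing. DNA/RNA Shield is a good nonflammable alternative, but use one preservative throughout.

- Take the freshest pellets with clean forceps, clean traps between captures, and record collection times. Include preservative blanks.
- Put two pellets in 1 mL in an O-ring tube with an ethanol-proof label.
- Freeze the remainder without preservative in preweighed tubes for fatty acids, ideally in a charged liquid nitrogen dry shipper rated for the whole trip. Use pellets passed during handling, since hours in a trap alter concentrations.

Without a shipper, keep tubes among ice packs in a cooler inside the freezer, add a temperature logger, and drive home with them packed the same way. Treat those fatty acid results as exploratory.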